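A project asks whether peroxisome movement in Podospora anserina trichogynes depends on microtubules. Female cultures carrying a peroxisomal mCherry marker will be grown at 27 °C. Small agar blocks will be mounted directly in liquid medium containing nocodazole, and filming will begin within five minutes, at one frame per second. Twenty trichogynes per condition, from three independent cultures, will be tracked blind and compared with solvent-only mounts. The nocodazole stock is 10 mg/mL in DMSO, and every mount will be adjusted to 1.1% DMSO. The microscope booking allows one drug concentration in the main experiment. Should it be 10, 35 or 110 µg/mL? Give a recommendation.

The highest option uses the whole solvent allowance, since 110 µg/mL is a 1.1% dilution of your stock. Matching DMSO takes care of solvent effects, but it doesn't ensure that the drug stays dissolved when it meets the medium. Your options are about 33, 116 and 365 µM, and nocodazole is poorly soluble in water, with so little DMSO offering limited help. Crystals, however, can be seen, whereas underdosing would be invisible with only a peroxisome marker. Will the dose remove the microtubules within five minutes? A few surviving bundles could keep carrying peroxisomes, and you would wrongly call their movement independent of microtubules. Fungi differ in sensitivity, and no argument from the plan can say how much these cells need.

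The guidance here is empirical. In Podospora, bundles can survive acute treatment at concentrations above both of your lower options, while about 350 µM can clear them almost at once. The reason is unknown, and results differ between laboratories, which makes a local check necessary.

Use 110 µg/mL, adding 11 µL of stock per mL of final medium just before mounting and inspecting it for crystals. Before the booking, mount a strain with fluorescent tubulin in the same way at all three concentrations and in solvent alone, and examine the trichogynes at five minutes. Step down only if a lower dose also clears their bundles, and treat continued movement as inconclusive if bundles survive the highest.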